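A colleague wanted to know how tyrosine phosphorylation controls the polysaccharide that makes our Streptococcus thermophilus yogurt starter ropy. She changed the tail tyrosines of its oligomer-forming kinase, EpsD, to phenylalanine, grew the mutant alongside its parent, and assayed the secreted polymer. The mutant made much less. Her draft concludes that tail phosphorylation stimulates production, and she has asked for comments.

The conclusion could be backward. Tail hydroxyls can hold neighboring subunits together, and phenylalanine can break those contacts just as phosphate does. She should keep the tail intact and build a Walker A lysine-to-alanine kinase mutant, a phosphatase deletion and the double mutant, then quantify polymer and blot for kinase and phosphotyrosine. If inactivation raises output and phosphatase loss lowers it, phosphorylation inhibits production, while the opposite supports her draft. The double should resemble the inactive kinase. Her tail mutant represents the unphosphorylated state only if it does too.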